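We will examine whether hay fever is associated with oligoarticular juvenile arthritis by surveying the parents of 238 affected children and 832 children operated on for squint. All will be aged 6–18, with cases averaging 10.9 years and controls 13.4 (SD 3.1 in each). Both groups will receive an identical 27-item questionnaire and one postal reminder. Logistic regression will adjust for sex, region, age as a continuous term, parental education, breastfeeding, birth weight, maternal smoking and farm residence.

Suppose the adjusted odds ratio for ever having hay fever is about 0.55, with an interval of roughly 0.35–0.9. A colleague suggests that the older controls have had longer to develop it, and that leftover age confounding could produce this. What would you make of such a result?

Logistic regression with a continuous age term compares cases and controls as though they were the same age, assuming that the log odds change steadily with each year. What it leaves behind is mainly any departure from that straight line. Here the means differ by 2.5 years, with an SD of 3.1 in each group, so there is ample overlap for fitting the trend, and cumulative hay fever rises smoothly through the school years.

Your colleague has the direction right, but the size falls well short. As a rough illustration, if the odds of ever having hay fever rose by 10% a year, the age gap would produce an odds ratio of about 0.8 with no adjustment at all. The linear term removes most of that, and gentle curvature would probably leave a bias of only a few percent.

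Leftover age confounding is therefore not a credible explanation for 0.55. I would read the result as an inverse association, with children with arthritis having about 45% lower odds of reported hay fever than controls, and a plausible range of 10% to 65% lower.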